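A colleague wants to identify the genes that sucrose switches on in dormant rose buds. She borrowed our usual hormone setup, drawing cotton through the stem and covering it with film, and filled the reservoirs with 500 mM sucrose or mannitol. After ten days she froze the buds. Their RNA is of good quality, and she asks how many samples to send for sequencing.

Repeat the feeding through a cut leaf rachis before paying for sequencing. At 300 mM or more, sugar can crystallize along cotton even under film. Her plants therefore received an uncertain dose, and an unchanged gene might simply reflect sugar that never arrived. Extra replicates cannot repair that, and diluting the solution would change the question.

She should keep 500 mM sucrose (171 g/L) and use the leaf at the target node. She should remove all but the two leaflets nearest the stem and immediately submerge the freshly cut tip of the rachis, the central stalk, in a supported 1.5 mL tube of solution. The tip must stay covered. On day seven, she should trim off 0.5 cm and reimmerse it at once to renew uptake. The mannitol controls need repeating by this route too, because the wounds differ.

In spare plants, she should supply about 3% of the sucrose as ¹³C-sucrose and compare enrichment with water-fed plants on days four, eight and ten, since second-week delivery is not well established. Buds need sampling alongside stems, as labeled stem alone does not demonstrate import. She can then size the sequencing run.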